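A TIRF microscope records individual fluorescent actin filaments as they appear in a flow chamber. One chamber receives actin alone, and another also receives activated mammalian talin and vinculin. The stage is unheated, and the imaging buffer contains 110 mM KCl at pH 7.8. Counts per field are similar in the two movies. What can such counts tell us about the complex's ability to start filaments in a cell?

At early times, with little monomer depletion or breakage, the background count is N₀ ≈ aJ₀t, where J₀ is the spontaneous nucleation rate, t is time and a is a detection factor. The complex adds a rate J, giving N ≈ a(J₀ + J)t. Thus N − N₀ ≈ aJt.

Suppose, as a plausible but unproven model, that the complex stabilizes transient actin nuclei. Then J ≈ Sf, where S is their rate of supply and f is the fraction rescued. Salt screens binding and lowers f. Warmth and lower pH favor assembly, presumably raising S. A cool, alkaline, salty chamber makes both factors small, so N − N₀ can vanish into counting noise even with competent protein.

It follows that all three variables must be matched together. Count filaments at 100 mM KCl with the chamber itself at 37 °C and the pH set to 7.0 at that temperature, subtracting a matched actin-only count.

Inactive protein also makes f small. To distinguish that case, image another pair at 25 mM KCl, 20 °C and pH 7.8, where an active complex should yield extra filaments. Higher salt and the presence of profilin each require their own measurements before extrapolating to cells.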